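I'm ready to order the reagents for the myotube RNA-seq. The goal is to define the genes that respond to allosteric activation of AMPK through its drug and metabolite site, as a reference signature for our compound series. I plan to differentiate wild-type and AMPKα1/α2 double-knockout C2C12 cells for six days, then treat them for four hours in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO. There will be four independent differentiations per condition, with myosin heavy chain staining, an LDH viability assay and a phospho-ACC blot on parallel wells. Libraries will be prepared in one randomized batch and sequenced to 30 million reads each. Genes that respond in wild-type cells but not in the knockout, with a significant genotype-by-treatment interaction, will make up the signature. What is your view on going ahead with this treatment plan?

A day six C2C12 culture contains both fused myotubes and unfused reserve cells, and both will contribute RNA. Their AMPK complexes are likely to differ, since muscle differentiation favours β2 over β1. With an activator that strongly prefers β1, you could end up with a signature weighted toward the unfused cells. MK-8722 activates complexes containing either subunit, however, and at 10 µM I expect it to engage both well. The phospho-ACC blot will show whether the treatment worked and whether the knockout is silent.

What the blot cannot show is how AMPK was switched on, and your signature is meant to represent one particular route. Could a dose this generous also cause energy stress? Mitochondrial inhibition is a common liability of small molecules at high concentrations, and without serum more of the drug is free to enter cells. Any resulting rise in AMP would activate AMPK too. Since both routes need the catalytic subunits, the knockout would lose both, and the interaction test could label stress responses as allosteric. The myotubes could meanwhile look normal by myosin staining and LDH release.

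That risk is enough for me to change the dose before making libraries. Treat day six cultures for four hours without serum across roughly 0.1 to 10 µM, and select the lowest concentration giving strong phospho-ACC and phospho-raptor signals with little rise in AMPK phospho-Thr172. Measure oxygen consumption at that concentration as well, since active AMPK can buffer ATP and conceal mild stress. With that dose in place of 10 µM, I would go ahead.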